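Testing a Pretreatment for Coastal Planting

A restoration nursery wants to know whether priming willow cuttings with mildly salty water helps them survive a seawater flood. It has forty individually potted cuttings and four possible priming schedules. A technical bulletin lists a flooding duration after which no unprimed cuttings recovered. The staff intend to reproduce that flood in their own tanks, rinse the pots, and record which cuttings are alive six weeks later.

It seems economical to prime nearly every cutting, since the fate of the others is supposedly known. Yet a reported lethal exposure may rest on one specimen, and even a somewhat harsher version can leave many alive elsewhere. Those survivors would be mistaken for successes of priming. How often this happens is poorly known, so the nursery must observe unprimed survival directly.

First, find the number n of untreated cuttings that the source tested under comparable conditions. If all died, survival could still be as high as 1 − 0.05^(1/n), at one-sided 95% confidence. This is 78% for two cuttings and 10% for thirty, before allowing for differences between nurseries. An unstated n leaves the baseline unverified.

Second, and most importantly, size the groups on the assumption that some controls will survive. Take the rate from untreated runs in the same tanks, or try several plausible values. With p as the average of the two survival rates and d as their difference, roughly 16p(1 − p)/d² + 2/d cuttings per group give 80% power at two-sided 5% significance. Separating 75% from 25% requires twenty per group, while separating 90% from 50% requires about twenty-six.

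Third, sacrifice treatments before replication. The nursery should select one schedule, randomize twenty cuttings to each group, and flood them at the same time.

Fourth, compare these groups using Fisher's exact test. A handful of primed survivors next to one dead control would demonstrate nothing. If the test is inconclusive, report the counts and say so. Any argument from historical controls must still hold at their upper survival limit.

Finally, apply an injury measure chosen beforehand, such as the fraction of dead roots, to both groups. Fresh leaves prove neither that priming worked nor that a cutting escaped harm.

A smaller control group becomes defensible once many recent unprimed cuttings have consistently died in these same tanks.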